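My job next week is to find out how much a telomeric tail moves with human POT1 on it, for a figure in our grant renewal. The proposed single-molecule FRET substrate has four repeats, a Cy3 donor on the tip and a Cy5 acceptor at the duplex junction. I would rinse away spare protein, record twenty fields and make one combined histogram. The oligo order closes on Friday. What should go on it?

I need a strand with the acceptor 4.5 base pairs inside the duplex. For POT1 on four repeats, that roughly doubles the largest upward swings relative to the junction. Even then, the combined histogram looks static, so I must read a few hundred individual traces at 100 ms for opposing donor and acceptor changes. To call these movement of a bound complex, I need a bare-DNA comparison, fluctuations unchanged across 1–50 nM POT1, and a bound signal surviving 30 minutes with ten-fold excess competitor. I'll order the inner label and build the figure around traces.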